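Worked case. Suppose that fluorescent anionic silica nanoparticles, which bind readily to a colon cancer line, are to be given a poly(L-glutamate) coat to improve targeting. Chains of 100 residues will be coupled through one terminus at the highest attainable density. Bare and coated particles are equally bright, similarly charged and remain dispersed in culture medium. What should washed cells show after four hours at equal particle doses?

Aggregation, the customary suspect with silica, can be excluded because both preparations stay dispersed. Attention belongs on the replacement of an already adhesive surface with densely packed, end-bound chains. Neighbouring chains force one another outward, and the resulting water-rich layer probably makes close approach to a cell difficult. The performance of the bare particle is therefore no guaranteed minimum.

Here silica supplies the existing adhesion, and poly(L-glutamate) may conceal it. The coated sample could well give the weaker signal. An investigator might then conclude that these cells have no affinity for the polymer, having tested only one way of presenting it.

The grounds for suspicion come from liposomes in a single ovarian cancer line. There, dense end-grafting of poly(L-glutamate) reduces association about tenfold relative to bare particles, while adsorption over poly(L-arginine) increases it about tenfold. Neither number is established for silica or colon cells. Even the direction is uncertain, since some grafts promote uptake, as lipid-anchored hyaluronan can in liver cancer cells rich in the receptor CD44.

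To settle the matter, test bare, grafted and layered silica on the colon line at the usual dose, adding grafted samples at 3, 10 and 20 times that dose. Subtract autofluorescence and, within the linear range, divide each coating's signal per dose by the bare value. A ratio below one indicates suppression. Measure that ratio before choosing a format or budgeting extra particles.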